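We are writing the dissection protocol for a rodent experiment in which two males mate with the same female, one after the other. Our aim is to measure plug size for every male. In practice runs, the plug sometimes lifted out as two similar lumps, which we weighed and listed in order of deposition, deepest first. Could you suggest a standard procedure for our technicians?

Schedule a separate single mating for every male, following at least a week without mating, and use that plug as his measurement. Depth does not establish ownership. In bank voles, the deepest lump can be a mixture from both males, and the other merely part of the second male's deposit. How common this is in other rodents is unknown. When two lumps appear, have technicians log positions, weights and the total, but leave each male's mass missing. Exclude those cases from individual size analyses and report how many there were.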